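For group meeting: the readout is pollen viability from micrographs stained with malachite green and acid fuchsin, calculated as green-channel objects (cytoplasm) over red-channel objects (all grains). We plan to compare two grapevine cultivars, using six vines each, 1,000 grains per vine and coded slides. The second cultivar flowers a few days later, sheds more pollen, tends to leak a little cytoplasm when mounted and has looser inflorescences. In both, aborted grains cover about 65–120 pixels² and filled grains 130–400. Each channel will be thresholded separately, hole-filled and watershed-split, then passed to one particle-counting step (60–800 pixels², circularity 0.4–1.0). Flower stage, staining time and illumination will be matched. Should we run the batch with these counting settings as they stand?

Your ratio needs each grain to count once in the red channel, and each filled grain, but nothing else, to count once in the green. The channel assignment makes sense in transmitted light, because green walls absorb red and fuchsin-stained cytoplasm absorbs green.

Matching flower stage addresses the later flowering, and inflorescence looseness doesn't enter the count. Heavier shedding could crowd the slides, but you have watershed splitting for touching grains. The 60–800 pixels² window also covers both grain classes, so it suits the denominator.

The same window is harder to justify for the numerator. Filled grains start at 130 pixels², yet any reasonably round, fuchsin-stained object of 60 or more will count as viable. Leaked cytoplasm could form just such droplets, or stain a neighbouring aborted grain, and watershed splitting could turn a protruding bleb into a second object. Because the second cultivar leaks more, this error would follow cultivar, and neither coding nor replication would remove it. Fifty extra green objects per 1,000 grains would turn a true 70% into 75% if they went undetected in red. How many there really are is unknown, but nothing in these settings excludes them.

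Raising the shared minimum would drop aborted grains from the denominator. Raising only the green minimum is better, but could lose small filled grains whose cytoplasm covers less area than their outline. You can avoid both problems by applying the size distinction to the grain itself.

I would therefore change the counting step before running the batch. Keep 60–800 pixels² for all grains in red, and score a grain as viable, once only, when its outline exceeds about 125 pixels² and contains a green-channel object. Check the overlays by eye on a few coded fields from each cultivar, including leaky ones, then fix the settings for every slide.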